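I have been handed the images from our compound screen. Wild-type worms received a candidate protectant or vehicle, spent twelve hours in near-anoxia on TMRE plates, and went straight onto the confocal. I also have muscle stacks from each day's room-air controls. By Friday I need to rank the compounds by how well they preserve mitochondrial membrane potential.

Before ranking anything, I must cut the compact bright spots, plus a thin margin, out of my mitochondrial masks. Severe hypoxia produces mitochondrial protein aggregates even in wild type, and TMRE stains them. If I ranked by average brightness, a compound that increased aggregation could pass for one that preserves potential. I'll use identical detection settings throughout, take each worm's median over the remaining pixels, and divide by that day's room-air value. Spot counts get their own column. The size of this bias is unmeasured, so I'll check whether exclusion changes the ranking.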